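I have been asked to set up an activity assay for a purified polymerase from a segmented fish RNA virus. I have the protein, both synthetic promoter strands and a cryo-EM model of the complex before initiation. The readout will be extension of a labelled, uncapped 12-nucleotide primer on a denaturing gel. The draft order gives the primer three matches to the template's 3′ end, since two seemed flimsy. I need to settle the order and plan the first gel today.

Before thinking about stability, I need to know which bases the protein leaves available. I'll look in the model for the base at +1, the incoming nucleotide site. If that is base 2, and base 3 is tucked into a pocket, I want two matches, so that the primer ends opposite +1. A third could seat it badly enough for the NTP matching base 2 to outcompete it.

That explanation is inferred from structures and qualitative gels on one enzyme, so I'll order both endings, otherwise identical. Each gets three reactions: a mix that permits extension but lacks the +1 NTP, that mix plus the +1 NTP, and all four. A faint band in the first lane won't validate anything. If it vanishes in the second instead of lengthening, I take the shorter overlap.

I'll include a no-primer lane, though a blank won't exclude competition, because an NTP can bind without starting a chain. A dinucleotide complementary to bases 1 and 2 will test whether the enzyme is active. Finally, I'll check the register: stalling after position 6 should give 12 + 6 − 2 = 16 nucleotides.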